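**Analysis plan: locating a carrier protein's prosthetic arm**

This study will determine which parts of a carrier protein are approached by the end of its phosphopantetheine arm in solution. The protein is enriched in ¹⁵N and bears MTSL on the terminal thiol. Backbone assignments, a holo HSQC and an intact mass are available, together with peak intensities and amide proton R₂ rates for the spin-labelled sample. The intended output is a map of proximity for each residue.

**Reference.** Diamagnetic values will come from the same sample after ascorbate reduction, which alters the label by one hydrogen atom. The analogue ATSL will not be the default, because its head group can restrict the arm and produce two long-lived states that mass spectrometry cannot distinguish. The resulting splitting can affect the most informative amides, inflating intensity ratios roughly twofold and overstating distances.

**Acquisition.** After paramagnetic acquisition ends, the sample will receive fivefold excess ascorbic acid from a 200 mM stock for two hours at 25 °C. DTT and TCEP will be excluded. Measurements will be repeated once the pH is confirmed and recovered intensities are stable.

**Acceptance.** Peaks will be counted against holo and compared using Δδ = √(0.5ΔδH² + 0.1ΔδN²). Any reference with doubling will be rejected. Since the concern about ATSL rests on one protein, it remains a fallback under these criteria if ascorbate is not tolerated.

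**Reporting.** We will report Γ₂ = R₂(paramagnetic) − R₂(reduced). Bleached amides will indicate only transient approach within roughly 10 Å. Effects within about 12 Å of the attachment serine will be marked as compatible with free motion.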